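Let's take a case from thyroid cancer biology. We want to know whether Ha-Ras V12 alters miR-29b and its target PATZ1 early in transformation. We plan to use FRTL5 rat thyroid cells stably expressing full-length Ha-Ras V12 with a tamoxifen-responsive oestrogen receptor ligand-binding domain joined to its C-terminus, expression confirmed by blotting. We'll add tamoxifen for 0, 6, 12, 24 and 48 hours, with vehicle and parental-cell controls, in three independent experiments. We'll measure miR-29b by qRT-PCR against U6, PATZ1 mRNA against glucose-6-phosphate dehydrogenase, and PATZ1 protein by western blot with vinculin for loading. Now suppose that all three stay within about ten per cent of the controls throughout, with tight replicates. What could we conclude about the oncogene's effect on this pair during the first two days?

We could conclude nothing about the oncogene's effect on this pair, because our construct almost certainly cannot signal properly. Ha-Ras must end in its CAAX motif, CVLS, to be farnesylated, then trimmed, methylated and palmitoylated for delivery to the plasma membrane. Joining the receptor domain to the C-terminus leaves that motif inside the protein, where farnesyltransferase cannot use it. The fusion would remain cytosolic, and even with the V12 mutation it could not recruit Raf to the membrane. Tamoxifen cannot restore the missing anchor.

Flat readings are therefore what we would expect whether or not active Ras regulates miR-29b and PATZ1. Our blot shows only that the protein is made, and neither tight replicates nor vehicle and parental controls establish that it works.

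We should rebuild the fusion with the receptor domain at the N-terminus, leaving the Ras tail free, and confirm that 4-hydroxytamoxifen raises phospho-ERK before repeating the time course. Only with Ras demonstrably active would unchanged levels argue against an effect during the first two days.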